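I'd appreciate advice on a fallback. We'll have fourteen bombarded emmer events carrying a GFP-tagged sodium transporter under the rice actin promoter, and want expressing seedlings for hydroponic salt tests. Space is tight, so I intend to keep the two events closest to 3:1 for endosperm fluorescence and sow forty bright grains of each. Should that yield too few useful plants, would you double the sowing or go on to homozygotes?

Both fallbacks keep the same two events, chosen on a tissue that your salt test never uses. When a stand-in decides what survives a screen, you get candidates that are good in the stand-in. Sharing an insert doesn't oblige the rest of the plant to express it.

With actin-driven GFP in bombarded emmer, bright endosperms overstate expressing seedlings by around a tenth. The loss is concentrated in certain events, a few of which give no expressing seedlings at all. Your fusion and mature grains may have different rates, but I would suspect the same problem. A 3:1 ratio is no guarantee: it indicates one locus expressing in endosperm, and that locus may contain several copies. Silencing of such inserts is a possible cause, still unproven.

Doubling the sowing helps with a modest loss but does nothing for a total one, and homozygosity can't be relied on to restore expression. Meanwhile, you'd have discarded twelve alternatives.

Make the other events your fallback, and test all fourteen on plates before dropping any. Halve about thirty bright grains and a few dark ones per event, score the endosperm halves, and germinate the matching embryo halves. Count the grains positive in both tissues (a) and in endosperm only (b). Forty bright grains should then give about 40 × a/(a+b) expressing seedlings, if all germinate. Keep several events where that number is high, select plants for the tanks by their own root fluorescence, and check expression again in the next generation.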